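When a method can't separate a compartment from its neighbours, their contents are added to its own. For example, the "cytosol" collected from permeabilized cells after a moderate spin still holds small vesicles. Their cargo inflates the estimate of free protein, and routine purity markers miss it because they mostly stay out of those vesicles.

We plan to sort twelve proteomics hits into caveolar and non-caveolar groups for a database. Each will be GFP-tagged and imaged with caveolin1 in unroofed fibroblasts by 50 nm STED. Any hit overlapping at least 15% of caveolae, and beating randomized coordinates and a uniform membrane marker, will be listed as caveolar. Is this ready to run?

This plan also assigns contents without identifying the neighbours.

| Fractionation | Imaging |
|---|---|
| Cytosol | Caveola |
| Vesicles left in the supernatant | Adjoining clathrin coats |
| Vesicle cargo | Protein on clathrin rims |
| Reassuring purity markers | Controls that ignore adjacency |

Caveolae often border clathrin, so clathrin-associated hits could pass every test and be wrongly listed. Raising the threshold would lose real subset partners, because both kinds can score about 20%.

The plan needs a marker for the neighbour, which here has to be excluded in analysis. Stain clathrin as a third colour in each sample and score caveolae individually. Compare those near and far from clathrin, starting at 100–150 nm from its edge and varying this unvalidated cutoff. List a hit only if it persists on distant caveolae, above chance and a clathrin-associated dynamin2 reference.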